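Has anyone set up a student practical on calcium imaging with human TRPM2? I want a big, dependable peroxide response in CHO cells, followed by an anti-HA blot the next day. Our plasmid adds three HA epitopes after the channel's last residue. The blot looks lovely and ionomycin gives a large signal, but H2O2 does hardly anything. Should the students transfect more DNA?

Change the plasmid first. Put a stop codon directly behind the first HA epitope, so that only one is translated. With three on its C-terminus, human TRPM2 gets to the plasma membrane but scarcely responds to peroxide and carries far less ADP-ribose current. Extra DNA would just make more impaired channels, whereas trimming the tag brings back most activity. The evidence comes from HEK-293 cells and does not prove full recovery, so before class, compare the trimmed version with untagged and mock controls in your CHO cells.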